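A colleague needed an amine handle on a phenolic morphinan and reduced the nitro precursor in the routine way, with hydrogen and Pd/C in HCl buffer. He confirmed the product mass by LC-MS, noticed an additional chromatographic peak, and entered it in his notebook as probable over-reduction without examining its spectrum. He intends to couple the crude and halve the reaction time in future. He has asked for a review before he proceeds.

Extra peaks in a hydrogenation arise when reduction stops early, goes too far, or is accompanied by a reaction with something else in the flask. Stopping early can leave hydroxylamine, 16 Da above the amine, while opening the ether bridge adds 2 Da. With HCl present, chlorine can also replace a hydrogen and add 34 Da, even under conditions better known for removing aryl chlorine. His notebook entry overlooks this possibility, and a shorter run would still contain the chlorine source.

He should first reopen the positive-ion data and extract the amine's [M+H]⁺ plus 33.96. A monochlorinated product will show that ion together with one two units heavier, in a ratio near 3:1, normally resolved from the desired amine. Negative-ion data are unsuitable, because the ordinary amine can pick up chloride and imitate this pattern. He should then inspect the +2, +16 and nitro precursor traces, assign the extra peak from its spectrum, and estimate its abundance by UV.

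If it contains chlorine, he should isolate it for proton NMR. Substitution at C-1 or C-2 of the phenol ring, the probable sites, would reduce the two protons near 6.6–6.7 ppm to a one-proton singlet. The integral is what counts, as the parent signals may already overlap into a singlet.

Coupling should wait until any chlorinated material has been removed. It carries the same reactive amino group and could give a second conjugate.

For later batches, he can keep Pd/C and exchange the HCl for acetic acid. He should also charge the substrate as its free base, since the hydrochloride would reintroduce chloride, and then repeat the LC-MS check.

This side reaction is only sparsely documented, with no established mechanism or typical level. His original assignment may yet be correct, but he needs the spectrum to show it.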